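Hold a setting constant, and you reward whoever works best near it.

Breeders screen maize for resistance to fungal contamination at one conventional temperature. A winner there can lose its entire advantage in hotter conditions, probably because the kernel's defences falter while the fungus carries on.

Gene-finding programs learn from known genes plus some surrounding DNA. Give every program the customary long stretch, and one loses accuracy while another barely changes. Nobody knows why. In both cases, the default helps pick the winner.

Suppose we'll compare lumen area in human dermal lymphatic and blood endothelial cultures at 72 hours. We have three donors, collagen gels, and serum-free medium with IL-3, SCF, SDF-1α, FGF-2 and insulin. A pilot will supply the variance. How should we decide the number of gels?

We too have different contestants under one default, which can bias the result however often we replicate. Our temperature, or DNA length, is a medium designed for blood cells. Lymphatic cells in it mostly make cords that seem to unravel, so we'd be estimating the variance of a failed culture.

Here the known correction is a supplement. From the first feed, add 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin, renewing at 48 hours. Lymphatic networks then branch and open by 72. Pilot both lineages with and without the drugs, confirm lumens, and calculate gel numbers from cultures that actually contain tubes.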